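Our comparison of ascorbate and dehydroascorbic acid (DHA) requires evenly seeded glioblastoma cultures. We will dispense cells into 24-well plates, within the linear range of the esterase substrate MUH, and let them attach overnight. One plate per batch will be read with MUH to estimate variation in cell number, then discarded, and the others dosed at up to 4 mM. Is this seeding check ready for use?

Enzyme activity is standing in for cell number here, which can fail if a treatment alters the enzyme's output. Oxidants, for example, can make bacterial gene induction look too weak, probably by harming the reporter enzyme or its production. In glioblastoma cells given DHA, MUH errs the other way, and can stay flat while protein staining drops by up to half.

Such distortion requires that the assayed cells have met the compound, and yours never do. All wells on that plate hold the same untreated cells, so fluorescence is a fair guide to their relative numbers.

I approve the check as written. Wash, add 100 µg/mL MUH without serum or phenol red, incubate for up to an hour at 37 °C, and calculate the variation among blank-subtracted readings.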